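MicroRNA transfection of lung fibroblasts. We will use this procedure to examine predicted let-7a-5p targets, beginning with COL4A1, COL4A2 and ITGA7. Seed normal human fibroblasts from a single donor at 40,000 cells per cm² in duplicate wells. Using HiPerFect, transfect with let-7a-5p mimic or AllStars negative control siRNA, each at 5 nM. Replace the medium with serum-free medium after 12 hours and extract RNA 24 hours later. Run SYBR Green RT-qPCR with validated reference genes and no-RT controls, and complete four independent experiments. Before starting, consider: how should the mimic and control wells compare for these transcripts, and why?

A let-7a-5p mimic loads into Argonaute and pairs with seed sites in target messages, promoting deadenylation and decay. RNA is collected 36 hours after transfection, which allows reasonable time for this to appear even in fairly stable collagen transcripts. Both sets of wells share the donor, density, lipid, duplex concentration and serum withdrawal, so these effects should largely cancel.

One thing that may not cancel is competition for Argonaute. Fibroblasts already contain abundant let-7, and the control siRNA could displace some of it, raising its targets, whereas the mimic replenishes it. The control also has its own sequence and possible off-target effects. To account for an apparent knockdown of a third, however, the control would have to raise these transcripts by half. That is unlikely at 5 nM with a duplex selected for minimal effects on expression. A reagent-only well would check it.

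Endogenous let-7 also limits the room for further repression, particularly in dense, serum-starved cells. Abolishing the difference would require the sites to be almost fully repressed already. MicroRNA repression is usually partial, and a transfected mimic generally adds appreciably to the active pool, so a smaller effect is more likely than none. Let-7 can also slow proliferation, but serum withdrawal restrains growth in both groups, and validated reference genes should handle any difference in RNA yield.

The mimic wells should therefore contain less of these transcripts than the controls, because the added let-7a-5p accelerates their decay. A rough expectation is a fall of 20 to 50%, or about 0.3 to 1 cycle after normalization. The expectation is firmest for COL4A1 and COL4A2, while ITGA7 may respond less, as predicted targets often do. The procedure can go ahead as written. A decrease would show regulation by let-7a-5p in this donor's cells, while proving direct binding would require a reporter with the seed site mutated.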